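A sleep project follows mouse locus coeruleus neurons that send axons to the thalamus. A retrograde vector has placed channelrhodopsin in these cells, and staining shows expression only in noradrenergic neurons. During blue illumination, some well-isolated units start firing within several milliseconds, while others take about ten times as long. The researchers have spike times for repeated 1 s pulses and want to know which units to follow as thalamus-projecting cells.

A photocurrent I charges a passive membrane as V(t) = IR(1 − exp(−t/τ)). Reaching a threshold ΔV away therefore takes −τ ln(1 − ΔV/(IR)). With τ = 36 ms, R = 220 MΩ and ΔV = 10 mV, 300 pA takes 6 ms and 60 pA takes 50 ms. Latency cutoffs thus reject weak expressers.

Since noradrenergic cells apparently inhibit their neighbours, excitation itself indicates expression. Tag waveform-matched units whose counts during 1 s pulses consistently exceed the preceding second's (paired permutation test, p < 0.01), whatever their latency. Results vary between laboratories, so check with collision tests.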